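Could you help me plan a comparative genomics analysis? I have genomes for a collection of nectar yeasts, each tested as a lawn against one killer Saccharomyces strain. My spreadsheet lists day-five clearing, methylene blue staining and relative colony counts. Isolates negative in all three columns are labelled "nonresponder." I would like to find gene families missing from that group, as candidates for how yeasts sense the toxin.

Labels like yours come from scoring inhibition and death, so the columns can agree while overlooking survivors that elongate into a late, raised white halo. Such responders would contaminate your comparison group.

First, retest the negatives beside the killer and its toxin-cured derivative. Extend incubation, provisionally to two weeks. Under a microscope, determine elongated-to-normal cell ratios near each spot and in distant lawn. Classify killer-specific elongation as a separate response, and reserve "no response detected" for isolates still negative throughout with working controls. Then compare genomes. This response's frequency is unknown, so only retesting reveals whether labels change.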